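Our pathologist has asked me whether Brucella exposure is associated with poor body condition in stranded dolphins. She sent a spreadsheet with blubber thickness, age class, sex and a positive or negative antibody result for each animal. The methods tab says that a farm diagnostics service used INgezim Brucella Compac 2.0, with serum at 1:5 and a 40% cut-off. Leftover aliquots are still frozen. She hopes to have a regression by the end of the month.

My regression depends on that antibody column, and 1:5 is a livestock dilution. Dolphin serum that concentrated can push around a fifth or more of unexposed animals over the cut-off, probably through nonspecific or cross-reactive blocking. My "exposed" group could be full of them, which could hide a real association. Adjusting for age and sex will not tell me which calls are wrong.

So I will ask for the aliquots to be rerun at 1:20, with 5 µL of serum in 95 µL of diluent. I will calculate inhibition as 100 × (1 − sample optical density / negative control optical density) and still classify at 40%. I won't request 1:40, where true cases start dropping out.

Because 1:20 is only provisionally supported, I also want duplicate titrations from 1:5 to 1:40 of culture-confirmed sera and dozens of known negatives from captive dolphins with no wild contact. The right dilution clears all the negatives and keeps the most positives. Only then will I fit the model, noting that weak responses may be missed and that degraded carcass sera may behave differently from captive ones.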